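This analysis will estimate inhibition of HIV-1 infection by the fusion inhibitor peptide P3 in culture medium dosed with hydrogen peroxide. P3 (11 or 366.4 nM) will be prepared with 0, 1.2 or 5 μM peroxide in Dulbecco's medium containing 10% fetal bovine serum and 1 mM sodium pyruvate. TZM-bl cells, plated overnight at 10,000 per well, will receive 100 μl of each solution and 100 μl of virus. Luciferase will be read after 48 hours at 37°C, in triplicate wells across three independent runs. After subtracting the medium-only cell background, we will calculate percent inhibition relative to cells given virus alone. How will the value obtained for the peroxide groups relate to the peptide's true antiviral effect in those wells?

A peroxide molecule entering this medium meets 1 mM pyruvate, a 200-fold excess even at the higher dose. The two react to give acetate, carbon dioxide and water, with a peroxide half-life of roughly five minutes, and serum adds further scavenging. Much of the dose therefore disappears while the solutions are prepared and transferred. Adding virus halves the remainder, so the wells could start at no more than 0.6 or 2.5 μM.

Peroxide injury to the reporter cells would lower luciferase and be counted as inhibition, because the virus-only reference contains no peroxide. A TZM-bl cell, however, experiences at most a brief, low-micromolar pulse, which its peroxiredoxins, glutathione peroxidases and catalase readily clear. Appreciable killing of HeLa-derived cells generally takes roughly tens to hundreds of micromolar. The virions see the same fading trace and are unlikely to lose infectivity. During the following hours of entry and two days of reporter expression, the cells are effectively in ordinary medium.

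P3 meanwhile competes poorly for the oxidant. Even an exposed methionine, if present, reacts so slowly that 5 μM peroxide lasting several minutes would oxidise far less than 1% of it. The peptide should therefore still be intact when it meets the fusing virus.

The calculated inhibition should reflect the peptide's true antiviral effect in those wells, without meaningful inflation from cell death, and should be close to the peroxide-free value at each dose (5.5 or 183.2 nM after virus addition). That agreement would describe P3 in medium that rapidly quenches peroxide, and would not establish that it withstands sustained oxidation.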